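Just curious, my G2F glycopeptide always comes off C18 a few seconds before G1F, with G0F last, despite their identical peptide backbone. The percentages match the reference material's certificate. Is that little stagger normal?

Yes, that's normal, and it's the expected order on C18. The peptide backbone provides most of the retention, so the glycoforms cluster together, but each added galactose makes the molecule slightly more hydrophilic. G2F therefore comes off first, followed by G1F and then G0F. A few seconds is typical, with shallower gradients spreading them further.

With your percentages matching the certificate, there's nothing to fix. Just keep any acquisition or spectrum summing window wide enough for the whole cluster, since a slice through one apex would favour that glycoform.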